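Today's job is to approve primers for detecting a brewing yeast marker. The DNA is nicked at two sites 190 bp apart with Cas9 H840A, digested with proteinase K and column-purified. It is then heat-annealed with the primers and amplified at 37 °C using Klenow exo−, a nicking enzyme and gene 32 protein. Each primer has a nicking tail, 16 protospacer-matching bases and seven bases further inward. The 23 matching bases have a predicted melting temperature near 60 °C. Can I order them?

Do those seven inner bases have to hold by themselves? They would if Cas9 remained on the DNA, where it apparently stops first copies at the opposite protospacer's edge. I would then lengthen that portion until it alone melted above 50 °C. But our Cas9 is digested and washed away before the polymerase arrives. Copies can run through the far protospacer and offer the second primer all 23 bases. The ordinary calculation therefore applies, and 60 °C is ample. I'll check for hairpins and dimers, then order them as drawn.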